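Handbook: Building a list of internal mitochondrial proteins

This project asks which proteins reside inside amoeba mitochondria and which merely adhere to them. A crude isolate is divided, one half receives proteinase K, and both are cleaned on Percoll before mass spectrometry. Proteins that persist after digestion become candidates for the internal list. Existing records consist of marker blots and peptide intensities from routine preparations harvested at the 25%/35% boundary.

Establish where the mitochondria are in each tube before submitting anything. Digestion can send them, still intact, to the 35%/50% boundary, probably by detaching buoyant fragments of other organelles. Harvesting both tubes at the routine height could compare mitochondria with leftovers, making true internal proteins appear digested.

1. Prepare 50% Percoll in 0.28 M sucrose from equal parts stock and double-strength buffer, and make the lighter solutions with isotonic buffer. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. The bottom step catches the denser organelles.
2. Wash away inhibitors, which would hinder digestion, and divide the isolate. The untreated half provides your reference position.
3. Digest the other half for 10 minutes at room temperature. Choose a dose that removes surface markers but spares intermembrane-space markers, since the list depends on that protection.
4. Stop proteolysis by chilling and adding PMSF to 0.5 mM, followed by two volumes of cold buffer with inhibitors. Pellet for 6 minutes at 12,000 g and resuspend gently.
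5. Run both gradients together, so that they are comparable, for 60 minutes at about 42,000 g and 4 °C in swinging buckets.
6. Take about 2 mL from both boundaries of both tubes, keeping all four fractions apart. Side puncture avoids carrying lighter material down.
7. Add 12 mL of isotonic buffer to each and pellet for 10 minutes at 15,000 g to wash out Percoll.
8. Assay mitochondrial and contaminant markers, and confirm integrity by protease protection, because depth establishes neither quality.
9. Submit the main mitochondrial fraction from each tube. Expect this to be the lower one after treatment and the upper one without it.

Support for the shift is limited to one Acanthamoeba strain. Your amoeba may show less or none, so let step 8 govern the choice.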